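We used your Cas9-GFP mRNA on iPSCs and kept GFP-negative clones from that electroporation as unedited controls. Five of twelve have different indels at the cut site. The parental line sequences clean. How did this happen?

Most likely those cells received enough Cas9 to edit but too little GFP to score as positive. A little nuclease goes a long way, and fluorescence from mRNA is often dim and fades within a few days, whereas indels are permanent. Different indels at the cut site, with a clean parent, point to independent editing events.

Carryover of positive cells during sorting or picking could also contribute. Check your sort plots, if you have them: a continuous smear or a shift of the whole population relative to mock cells suggests that the negative gate included transfected cells.

For reliable controls:

1. Electroporate the parental line with Cas9 mRNA and a non-targeting guide, or no guide, and derive about three clones under matching conditions.
2. Check the other seven clones before using them. Amplicon sequencing will reveal mosaicism, while long-range PCR plus a nearby heterozygous SNP or copy-number assay will help catch large deletions that leave only the normal allele amplifying.
3. Keep those that pass as controls exposed to the guide, after checking karyotype and the top predicted off-target sites.

Next time, sort at peak fluorescence, usually around 12 to 24 hours, and use GFP only for enrichment. Keep the five edited clones too, as they may include useful heterozygotes or knockouts.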